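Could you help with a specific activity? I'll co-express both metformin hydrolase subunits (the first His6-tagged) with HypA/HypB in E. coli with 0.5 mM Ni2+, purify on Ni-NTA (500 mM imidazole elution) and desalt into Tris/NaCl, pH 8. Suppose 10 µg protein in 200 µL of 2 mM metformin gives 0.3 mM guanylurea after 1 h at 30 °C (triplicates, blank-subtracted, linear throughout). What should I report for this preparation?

The calculation starts from the product formed. A concentration of 0.3 mM in 200 µL corresponds to 60 nmol of guanylurea, with one molecule produced per metformin hydrolysed. Over 60 minutes this is 1 nmol per minute, and dividing by 0.010 mg of protein gives 100 nmol per minute per mg.

Substrate depletion could make an hour-long assay underestimate the initial rate. Here 15% of the metformin is consumed, so even fully first-order behaviour would put the average rate only about 8% below the initial one. The observed linearity supports using the value without correction.

The purification could also influence the result. Ni-NTA and imidazole might change nickel occupancy, and some HypB might co-purify and add to the protein mass. A contaminant making up 10% of the protein would lower the figure by 10% relative to pure enzyme, while empty metal sites would lower it proportionally. Such effects matter for a kcat or a claim about fully loaded enzyme. However, the specific activity of a preparation is its measured activity per mass of total protein, so its purity and metal loading are already part of the quantity requested. Desalting also removes most of the imidazole and free nickel before the assay.

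The value to report is 0.10 µmol min⁻¹ mg⁻¹ (0.10 U/mg, or about 1.7 nkat/mg), with the triplicate standard deviation, for the Ni-NTA-purified preparation at 2 mM metformin in Tris/NaCl, pH 8, at 30 °C. It should not be labelled Vmax, because saturation has not been established.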